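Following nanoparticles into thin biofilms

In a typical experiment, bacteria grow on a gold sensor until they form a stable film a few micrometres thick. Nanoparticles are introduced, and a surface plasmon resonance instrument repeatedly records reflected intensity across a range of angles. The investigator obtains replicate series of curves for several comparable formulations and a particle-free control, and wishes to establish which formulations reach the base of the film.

The usual approach ranks formulations by their increase in resonance angle, but this can miss early penetration entirely. Within the 300–400 nm sensing depth, biofilm loosening opposes the effect of added particles. The angle may consequently fall for about eight hours with penetrating and non-penetrating formulations alike. Waveguide tracking is an unreliable substitute, because the feature can be weak and fade away during exposure.

The better early measure is the minimum reflectivity, R. Particles near the gold scatter or absorb light and make the dip shallower. Obtain R by local fitting, without normalising individual curves, and calculate ΔR = R(t) − R(t₀), where t₀ is the injection time. Subtract the control's change, then rank by the magnitude and speed of any sustained rise exceeding replicate variation. An angle above baseline after 24–48 hours adds support.

Compare only particles of similar size, composition and concentration, and remember that weak scatterers may penetrate undetected. Because validation is limited and restructuring can also raise R, confirm particle depth with confocal imaging.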